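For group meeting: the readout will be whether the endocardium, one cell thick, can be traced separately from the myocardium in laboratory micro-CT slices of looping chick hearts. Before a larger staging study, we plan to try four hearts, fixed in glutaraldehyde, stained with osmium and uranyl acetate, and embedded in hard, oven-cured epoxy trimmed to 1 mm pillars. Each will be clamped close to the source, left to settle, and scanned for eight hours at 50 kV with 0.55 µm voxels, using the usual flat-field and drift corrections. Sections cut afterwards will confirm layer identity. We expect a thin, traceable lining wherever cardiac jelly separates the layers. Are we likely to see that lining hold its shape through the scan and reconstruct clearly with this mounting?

The main demand on this preparation is that it stay still to about a micrometre for eight hours. An unsupported endocardium in liquid could sag or drift, but here it is cross-linked, and resin replaces the water in both the lumen and the cardiac jelly. The lining can therefore move appreciably only if the block moves or deforms.

Beam damage could cause such deformation, and drift correction would not undo it. However, a laboratory source running with a small focal spot should deposit well under a milliwatt in a pillar this size, too little to warm hard, oven-cured epoxy towards softening. The dose rate is also orders of magnitude below that of the intense synchrotron beams in which bubbling becomes a concern. Warmth from the nearby source and relaxation at the clamp are more plausible, but these should mainly produce slow displacement of the whole pillar, which the settling period and drift correction address.

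The next question is whether a stationary lining would be visible. Voxels of 0.55 µm are likely to give a true resolution of around 1 to 2 µm, depending on the focal spot. Endocardial cells are several micrometres thick at their nuclei but can be thinner than that resolution between them. Even so, a continuous sheet stained with osmium and uranium can be detected below the resolution limit when it lies against weakly stained jelly and lumen. It should look broader and fainter in those stretches, which would compromise a thickness measurement much more than tracing. A millimetre of epoxy transmits well at 50 kV, and the stained walls are thin enough that severe beam starvation is unlikely.

Processing may shrink the jelly, and the layers may merge in the image where they nearly touch. That shrinkage precedes the scan, however, so it would not blur the reconstruction, and the expectation is already limited to places where jelly separates the layers. The subsequent sections will show whether the traced line really is endocardium.

I would expect the lining to hold its shape and be traceable where the layers are separated, with some faint stretches between nuclei. The four-heart trial should go ahead with this mounting as planned.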